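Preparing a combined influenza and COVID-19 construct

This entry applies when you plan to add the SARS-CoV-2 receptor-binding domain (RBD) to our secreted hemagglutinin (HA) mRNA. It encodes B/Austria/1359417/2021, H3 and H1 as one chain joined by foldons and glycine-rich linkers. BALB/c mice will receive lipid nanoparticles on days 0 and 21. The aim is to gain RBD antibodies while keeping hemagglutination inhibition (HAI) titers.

1. Keep B HA directly after the signal peptide. An RBD ahead of this chain lowers both B and H3 titers in mice, even with flanking foldons and long linkers.
2. Attach the RBD after H1, because that position avoids both losses. A separate RBD mRNA also works, but must be made and tested.
3. Include an HA-only group, so that any drop is visible.
4. Measure all three HAI titers and RBD-binding IgG on day 35, since losses can reach beyond a new junction. Accept the construct only when every component passes.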